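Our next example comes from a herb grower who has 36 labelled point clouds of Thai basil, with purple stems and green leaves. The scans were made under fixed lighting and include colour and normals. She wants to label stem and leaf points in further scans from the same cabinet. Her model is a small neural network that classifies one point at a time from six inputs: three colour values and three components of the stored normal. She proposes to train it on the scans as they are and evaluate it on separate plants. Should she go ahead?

Some of you will hear a few dozen plants, colour and normals, and think of heavy coordinate jitter. Let us recall when that helps. A network such as PointNet++ receives point positions, and with few plants it can overfit badly, probably by memorising where the organs sit. Noise at the scanner's scale barely disturbs those positions, so in that setting you search up to a tenth of plant height and beyond, even though the clouds look destroyed.

Now count her inputs. Three describe colour and three describe surface direction. Her model never receives a position, and it does not use positions to gather neighbours. It cannot memorise coordinates that it never sees. You could scatter the points across the room, keeping their colours and stored normals, and it would receive exactly the same six numbers. So yes, she should proceed in the ordinary way.

First, she splits the data by plant, perhaps 24 for training, six for validation and six for testing. Points from one plant resemble each other, so they must stay together.

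Second, she standardises the inputs using means and standard deviations from the training plants, and applies that same transformation everywhere else.

Third, she trains with cross-entropy loss. If leaf points greatly outnumber stem points, she can weight the classes or balance the batches.

Fourth, she watches validation loss and stops when it ceases to improve. She compares any settings by stem F1 across several seeds, because overall accuracy can look good even when many stems are missed.

Fifth, she freezes her choices, scores the six test plants once, and looks at where the mistakes fall. Young leaves with a purple tinge would be worth inspecting.

If that performance meets her needs, she runs the model on the new scans, keeping the lighting and the calculation of normals the same.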